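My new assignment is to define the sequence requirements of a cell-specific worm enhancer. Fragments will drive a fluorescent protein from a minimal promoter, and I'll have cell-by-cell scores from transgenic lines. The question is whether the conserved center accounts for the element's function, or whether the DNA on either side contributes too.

Ordinarily I'd cut off the sides and dismiss them if the target cell still glowed, but that can discard sequence the whole element needs. In a C. elegans twk-16 reporter, removing both flanks leaves faint target expression amid many other neurons, whereas swapping either for different DNA of equal length silences it. Why this happens, and how widely, remains unsettled.

So I'll swap as well as cut. Taking the shortest specific fragment as my standard, I'll make the center alone and three versions of unchanged length, with the left side, right side or both substituted. They will share one vector, and the substitutions will preserve base composition. For each I want three or more lines, selected only on the transformation marker. I'll tally target and off-target labeling separately and disregard differences within the scatter between lines.

Should all versions behave alike, the center will do for this reporter. Should both kinds of change hurt, I'll retain the sides. Should cutting and swapping conflict, I'll continue mapping in the full element.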